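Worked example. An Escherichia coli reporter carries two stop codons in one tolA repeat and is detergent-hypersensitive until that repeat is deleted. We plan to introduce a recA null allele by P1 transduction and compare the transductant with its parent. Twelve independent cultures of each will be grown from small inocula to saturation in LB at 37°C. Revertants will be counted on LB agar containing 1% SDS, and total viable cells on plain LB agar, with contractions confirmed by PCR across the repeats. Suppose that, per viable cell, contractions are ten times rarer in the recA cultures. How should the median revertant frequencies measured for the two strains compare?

Counting revertants by selection works best for markers that let a mutant form a colony equally well in either background. The question for your comparison is whether a recA cell with restored TolA plates on SDS as well as its recA-positive counterpart. If it did not, you would exaggerate the drop in contractions.

Detergent resistance, though, depends on the outer membrane and efflux, and both remain essentially intact without RecA. SDS attacks membranes and proteins, so it makes little demand on DNA repair. You would need to lose half the recA revertants specifically on SDS to turn tenfold into twentyfold, and there is no good reason to expect that at a concentration E. coli with a sound envelope readily tolerates.

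The method also relies on a fair denominator, and recA cultures do grow more slowly and contain many cells that cannot form colonies. Those cells are missing from both the SDS and plain LB counts, however, so dividing by viable count largely cancels the loss. Growing both strains to saturation also gives revertants similar opportunities to arise and become detergent-resistant before plating.

You should expect the recA median revertant frequency to be about one tenth of the parent's, give or take ordinary sampling scatter. Your medians across twelve cultures will limit the influence of early jackpots, and PCR will confirm that the colonies are contractions. The comparison is sound as planned.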